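When we say that we have disabled something, we have often only weakened it, and the right circumstances can make the remainder count. Biochemists meet this when they block a protein's pairing surface with a fused tail that mimics its partner. Their control tail carries a mutation known to abolish normal pairing, yet it can inhibit fully, probably because tethering keeps it so concentrated beside its target. A specific block then looks like an artifact.

Now take a scheduling question.

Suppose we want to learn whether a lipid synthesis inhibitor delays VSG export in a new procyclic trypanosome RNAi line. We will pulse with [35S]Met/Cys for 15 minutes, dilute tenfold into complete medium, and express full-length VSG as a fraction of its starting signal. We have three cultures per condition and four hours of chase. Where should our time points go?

Any schedule relies on a zero, and ours comes from a step whose completeness nobody has checked. The mutation weakens binding, and dilution weakens the supply of label, but neither guarantees that nothing remains. Indeed, in some of these lines incorporation persists for up to 30 minutes. An internal store of labeled aminoacyl-tRNA may be responsible, though that is untested. Newly labeled VSG replaces what leaves, so export looks slow and an early drug effect could be obscured. Nor can we simply start counting later, because transport is already under way.

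So spend your first samples on a pilot at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide, trying 10–100 µg/mL. Add the full-length signal from cells to the released signal from medium. Unless that sum stays level with dilution alone, put the lowest effective dose in the prewarmed chase medium for every condition. Then keep your early points, and spread the rest over four hours.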